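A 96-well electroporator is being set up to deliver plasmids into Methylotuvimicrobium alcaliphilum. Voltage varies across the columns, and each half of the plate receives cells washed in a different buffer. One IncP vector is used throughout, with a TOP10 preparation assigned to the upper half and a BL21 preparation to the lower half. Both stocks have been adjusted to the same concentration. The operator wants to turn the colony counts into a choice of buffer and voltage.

A colony appears only when a plasmid enters a surviving cell, escapes destruction and establishes replication. For any well, therefore, approximately:

Colonies = k × D × f × U × S × R.

Here k is a scale factor, D is micrograms of DNA, f is the fraction plated, U represents uptake into surviving cells, S is DNA survival and R is establishment. Dividing gives the efficiency:

Colonies / (D × f) = k × U × S × R.

An efficiency ratio measures delivery only if S and R cancel. In this layout they may not. BL21 lacks Dcm methylase, and Dcm-deficient DNA can fail entirely in this species, possibly because it is cut. A good buffer could thus look useless at every voltage.

It follows that every well should receive one preparation from a Dam⁺ Dcm⁺ host, here TOP10, apart from no-DNA controls. Repeat about three times and verify colonies by PCR. BL21's unsuitability is inferred from its genotype, which matched wells of both stocks can test.

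Finally, the native plasmid may lower R for IncP vectors, even with conjugation. If all wells remain poor, test a cured recipient.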